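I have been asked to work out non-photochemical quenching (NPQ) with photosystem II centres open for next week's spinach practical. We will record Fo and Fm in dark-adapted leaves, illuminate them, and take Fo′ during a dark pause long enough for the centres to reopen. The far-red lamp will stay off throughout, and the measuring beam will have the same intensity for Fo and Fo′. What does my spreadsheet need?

Each reading is the leaf's fluorescence yield scaled by the strength of the measuring beam. That causes trouble when a built-in far-red lamp strengthens the beam, because Fo′ then reads high and open-centre NPQ comes out low. With that lamp in use, I would switch it on and off over an inert standard and a blank to look for a jump. But ours stays off, and both readings share one beam intensity, which cancels in their ratio. I will enter (Fo/Fo′ − 1) × Fm/Fo with no far-red adjustment.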